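When does "no effect" mean that a test was too easy? Cells depleted of the export protein SEC23A ship modest amounts of cargo almost normally, probably because a related protein copes. The defect becomes clear in cells that have a great deal to export.

Likewise, an extract can leave pigment genes unchanged in isolated pigment cells, yet induce them alongside a trace of the hormone that neighbouring skin cells normally supply. Both effects need a second condition to become visible.

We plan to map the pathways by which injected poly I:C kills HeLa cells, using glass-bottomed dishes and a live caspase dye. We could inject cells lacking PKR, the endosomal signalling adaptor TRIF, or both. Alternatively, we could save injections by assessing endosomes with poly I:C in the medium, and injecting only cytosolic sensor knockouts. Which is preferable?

The cheaper design examines endosomal signalling without active PKR, much like export without load or extract without hormone. Few cells will die, and the pathway will be wrongly dismissed.

In HeLa, TLR3-type signalling barely kills until PKR stops translation and the caspase-8 inhibitor cFLIP runs down. Full, rapid death after injection requires TRIF and acidified endosomes, even when neighbouring cells show nothing.

Choose the first design, include wild-type cells, and follow individuals from 3 to 24 hours, since a late endpoint can hide partial protection. Add separate six-hour pretreatments with 20 µM chloroquine and 20 mM ammonium chloride to test acidification.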